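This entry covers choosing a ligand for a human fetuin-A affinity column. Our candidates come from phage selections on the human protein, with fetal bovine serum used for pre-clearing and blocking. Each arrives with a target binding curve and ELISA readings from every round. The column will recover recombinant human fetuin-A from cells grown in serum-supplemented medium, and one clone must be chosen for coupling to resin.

These candidates are whatever survived pre-clearing and panning, and survivors can still bind serum proteins. Our blocker is rich in bovine fetuin-A, so choosing by target affinity alone could produce a column that purifies both species' proteins.

1. List blocker proteins related to the target by fold or sequence, because either can signal cross-reactivity.
2. Review each round's serum-only wells, because high background may represent cross-reactive clones.
3. Above all, titrate against purified bovine and human fetuin-A alike, because pre-clearing fails at an unknown rate. Use twofold steps from about 0.08 to 10 µM, going lower if saturated.
4. Test albumin at the top concentration to detect stickiness, adding a charge-matched protein if space allows.
5. Run the parent scaffold on the same panel to show whether binding was acquired.
6. Calculate Kd(bovine)/Kd(human) with one orientation and model so that the values are comparable. Out-of-range Kd values are approximate. Reject ratios near one, which mean no discrimination.
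7. Trial the best clone on a little resin, because orientation can alter apparent affinity. If none qualifies, change blocker, counter-select with bovine fetuin-A and retest.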